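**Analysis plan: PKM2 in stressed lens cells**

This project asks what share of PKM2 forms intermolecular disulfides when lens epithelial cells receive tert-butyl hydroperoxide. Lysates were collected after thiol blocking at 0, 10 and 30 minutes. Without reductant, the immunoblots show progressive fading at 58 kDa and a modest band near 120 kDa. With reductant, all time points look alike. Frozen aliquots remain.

Proportions will come from diagonal gels, because fading may reflect monomer that the antibody misses, and reducing before separation erases the distinction. Each non-reducing lane will be excised, heated in DTT (starting at 500 mM, 65 °C, 15 minutes), electrophoresed at right angles, and probed. Among unsaturated 58 kDa spots, the off-diagonal share of total signal will approximate the complexed share.

Such masking has been inferred for only one protein. If it affects PKM2, the diagonal spot will stay strong as the ordinary band fades. All estimates will be labeled semiquantitative.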